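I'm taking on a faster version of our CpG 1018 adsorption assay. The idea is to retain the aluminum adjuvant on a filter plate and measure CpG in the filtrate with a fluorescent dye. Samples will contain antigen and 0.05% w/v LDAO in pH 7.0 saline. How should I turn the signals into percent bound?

Ordinarily I'd normalize to an aluminum-free well, but that well contains LDAO too. In centrifugation assays, 0.05% LDAO alone removes CpG 1018 from solution, even in clear neutral saline, so disappearance doesn't prove binding.

Reports from different labs are mixed, and I'm filtering instead. I'll therefore filter replicate aluminum-free CpG samples in our buffer with and without LDAO, checking separately that detergent doesn't alter the dye response. Lower recovery beyond replicate scatter flags trouble. I'll build the assay around the least LDAO the antigen needs, plus a detergent-free reference.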